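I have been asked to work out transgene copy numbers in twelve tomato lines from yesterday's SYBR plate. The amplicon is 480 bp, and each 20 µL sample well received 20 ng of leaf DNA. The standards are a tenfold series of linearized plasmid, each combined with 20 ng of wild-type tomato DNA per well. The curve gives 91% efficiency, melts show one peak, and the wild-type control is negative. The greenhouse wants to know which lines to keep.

A product this long makes me think about total DNA. When plasmid standards sit in nearly DNA-free wells, they can amplify worse than samples and inflate the counts, and then I would add non-target DNA to the master mix. Here, though, standards and samples both contain 1 ng/µL of tomato DNA, so that mismatch is absent and the plate needs no repeat. I will fit Cq against log10 copies, read each line from the curve, and divide by the number of genomes loaded, as usual.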